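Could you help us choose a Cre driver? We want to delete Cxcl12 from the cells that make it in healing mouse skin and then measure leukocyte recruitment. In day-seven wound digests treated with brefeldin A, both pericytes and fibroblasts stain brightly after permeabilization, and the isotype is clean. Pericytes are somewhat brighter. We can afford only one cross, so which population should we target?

People usually target the brightest population, but permeabilized staining includes CXCL12 captured on cell surfaces, which brefeldin A does not remove and isotypes cannot reveal. You could delete the gene from cells that barely express it.

Whether capture matters in wounds needs checking before you breed. Stain matched aliquots, one cold and intact, the other permeabilized. Subtract each aliquot's background, then subtract surface from total to approximate each population's internal protein. Run Cxcl12 qPCR on sorted populations, including endothelium. Choose your driver where internal protein and transcript are both high.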